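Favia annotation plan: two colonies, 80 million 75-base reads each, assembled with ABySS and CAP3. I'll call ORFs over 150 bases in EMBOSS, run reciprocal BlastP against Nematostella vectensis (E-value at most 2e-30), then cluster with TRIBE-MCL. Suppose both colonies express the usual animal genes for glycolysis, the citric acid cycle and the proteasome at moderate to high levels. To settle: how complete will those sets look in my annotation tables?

All three sets should look essentially complete in both colonies. I expect the ten steps of glycolysis, the core citric acid cycle enzymes, and all or nearly all of the fourteen 20S proteasome subunits and their 19S regulatory partners.

Depth is ample. Each colony gives about 6 Gb of sequence. As a rough estimate, a 1.5 kb transcript accounting for just 20 reads per million would receive 1,600 reads, or about 80-fold coverage. Even if symbiont RNA took half the library, that would be plenty for assembly, and these coding sequences are far longer than the 150-base ORF minimum.

Nematostella is an anemone, separated from stony corals by hundreds of millions of years, so could a closer reference recover many more of these genes? For that to happen, the proteins would have to be missing from Nematostella or too diverged to pass 2e-30. Neither applies to these sets. They are shared across animals and typically retain roughly 60 to 90% amino acid identity even between much more distant species. Over 200 to 500 residues, that clears the cutoff comfortably. The distance will cost annotations among fast-evolving and coral-specific genes, such as some skeletal matrix proteins, but should make almost no difference to core metabolism or the proteasome.

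In the tables, some enzymes will appear in several rows because of alleles, isoforms or split contigs. TRIBE-MCL may also group related proteins, such as the proteasome alpha subunits or the six regulatory ATPases, into single families, so I will score completeness by the individual Nematostella matches. Counted that way, the two colonies should give nearly identical lists, with at most an occasional gap. Nematostella can stay as the reference.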